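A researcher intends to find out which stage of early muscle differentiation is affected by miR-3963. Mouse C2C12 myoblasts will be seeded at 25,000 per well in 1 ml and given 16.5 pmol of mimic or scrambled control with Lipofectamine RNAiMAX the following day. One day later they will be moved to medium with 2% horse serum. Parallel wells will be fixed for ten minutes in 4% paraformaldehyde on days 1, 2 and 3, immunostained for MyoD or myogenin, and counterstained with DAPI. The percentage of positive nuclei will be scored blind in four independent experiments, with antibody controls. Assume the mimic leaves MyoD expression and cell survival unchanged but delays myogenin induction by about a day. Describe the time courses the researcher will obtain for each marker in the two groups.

The dose is about 16.5 nM, or roughly 400 million molecules per seeded cell, so even inefficient uptake supplies ample mimic. Division could dilute it, but only a few doublings occur before low serum slows growth, and mimics generally act for several days. That covers myogenin induction, which begins within about a day or two of the switch. Daily sampling can resolve a one-day delay.

Transfection might conceivably move these factors out of the nucleus, but it would have to push a substantial share of nuclei below detection. Both proteins are strongly nuclear, there is no particular reason for this routine lipid treatment to relocate them, and the first fixation comes two days later. Any small effect would be shared by the scrambled control.

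The MyoD curves should therefore overlap, with roughly half or more of nuclei positive on day 1 and a plateau or modest decline by day 3. As rough illustrations, control myogenin might rise through 10–15%, 30–40% and 40–50% on days 1, 2 and 3, while the mimic group gives a few percent, 10–15% and 30–40%. The gap should be clearest around day 2 and narrow as controls plateau, placing the effect after MyoD expression and at or before myogenin induction.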